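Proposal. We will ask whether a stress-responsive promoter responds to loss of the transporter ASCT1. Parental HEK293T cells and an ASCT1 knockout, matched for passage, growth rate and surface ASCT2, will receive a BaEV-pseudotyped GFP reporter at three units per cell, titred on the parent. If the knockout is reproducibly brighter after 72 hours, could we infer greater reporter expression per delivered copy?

Review. You are applying one line's titre to another that lacks a listed receptor. Borrowed baselines fail when something that produced them changes, as when the marble burying typical of lone mice is expected of mothers with pups, which hardly bury at all.

For that to happen here, the knockout would have to remove the route responsible for the titre. Deleting ASCT2 does so: human ASCT1 alone supports fusion, but leaves BaEV vectors with a roughly thousandfold lower effective titre.

Your cells, however, have matched ASCT2, and have lost only the minor route. Delivery should be comparable, so brighter cells would support your reading. Use the parental titre for both lines, and compare fluorescence across your usual independent replicates.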